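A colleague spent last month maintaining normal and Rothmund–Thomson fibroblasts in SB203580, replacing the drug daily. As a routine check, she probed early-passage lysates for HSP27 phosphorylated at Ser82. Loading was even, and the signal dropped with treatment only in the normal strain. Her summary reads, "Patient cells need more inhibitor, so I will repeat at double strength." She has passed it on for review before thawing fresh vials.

Blots like hers can arise because Ser82 accepts phosphate from several kinases. Blocking p38 shuts down one of them, MK2, yet Rothmund–Thomson fibroblasts can keep the site phosphorylated even when normal cells lose signal. Her blot therefore cannot tell an inadequate dose from an effective one.

Before changing anything, she should rerun the paired lysates from young, cycling cultures, spread out the 45–50 kDa region, and probe for total MK2. Because p38 phosphorylates MK2 directly, the activated form, which runs as the upper band of a doublet, is a closer report of its activity.

If that band is present with vehicle and gone with drug, while the lower band stays, her dose works and should not be doubled. If it survives, she should check the stock and the daily additions. A vehicle lane with no doublet decides nothing.

This mismatch is known from only a few strains and remains unexplained, so she needs the MK2 result for each of hers. The summary should wait for it.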